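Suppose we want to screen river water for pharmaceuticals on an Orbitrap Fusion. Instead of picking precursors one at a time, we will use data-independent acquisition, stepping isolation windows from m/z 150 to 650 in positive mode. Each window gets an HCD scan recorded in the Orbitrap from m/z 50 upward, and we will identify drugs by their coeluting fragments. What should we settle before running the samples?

Settle where those fragment scans begin. A first mass of 50 works on a Q Exactive, but on a Fusion it can give poor spectra for precursors above about m/z 250, which means most of our windows. Fragments beyond roughly five times the first mass come out weak. The evidence is slim and labs get different results, so we test our own machine.

Infuse a standard near m/z 400 that has fragments on both sides of 250. Switch between first masses of 50 and 85 several times, touching nothing else. Then compare absolute intensities, because normalized spectra hide which peaks really changed. The instrument is affected if ions above 250 rise every time you use 85, while those from 85 to 250 barely move.

In that case 85 is a workable start, though nobody has shown it to be the best. Confirm that your standards show their expected heavy fragments and match their library spectra. You lose everything below 85, so if a drug needs such an ion, try an extra scan or injection from 50. That remedy is unproven and costs cycle time or sample and run time, so see whether the ion actually returns.

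Starting at 85 may still weaken fragments above about 425. If you need those, compare 85 with a higher start using a heavier standard. If they gain, try one fifth of the heaviest fragment you need, say 120 for 600. That is an extrapolation, and it costs more small ions.

Now, why should the bottom of a scan affect the top? The suspicion is that the instrument cannot transmit the whole range efficiently at once. That hasn't been confirmed, but our test works whatever the cause. If the heavy ions gain and the lighter ones hold, run the river samples from 85. If they don't gain, stay at 50.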